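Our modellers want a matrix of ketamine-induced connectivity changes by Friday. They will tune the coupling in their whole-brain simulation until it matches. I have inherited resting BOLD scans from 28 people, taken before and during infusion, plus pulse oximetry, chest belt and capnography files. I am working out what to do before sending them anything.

Each matrix entry comes from correlating two blood-oxygenation signals, which reflect circulation, breathing and movement as well as neurons. Ketamine can change all of these, and regression on recordings can leave shared artefacts behind. I could send mostly increases after ordinary regression, or mostly decreases after spatial independent component analysis (ICA), and the modellers would be fitting opposite targets.

I will decompose each run and inspect the noise labels in both states. My main model will remove noise components, 24 motion terms and physiological terms together, with data and regressors high-passed at 0.01 Hz. I will also run tissue-only, physiology-only and ICA-only versions, keeping motion in each.

Could extra regressors alone cause a reversal? I will scramble the Fourier phases of the ICA and physiological regressors until each has |r| < 0.1 with its original, then add them to the tissue model. If that mimics ICA, I should suspect nonspecific signal loss.

I will send atanh(r_drug) − atanh(r_baseline) for every pipeline and request separate fits. I favour the combined model, but have no ground truth.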